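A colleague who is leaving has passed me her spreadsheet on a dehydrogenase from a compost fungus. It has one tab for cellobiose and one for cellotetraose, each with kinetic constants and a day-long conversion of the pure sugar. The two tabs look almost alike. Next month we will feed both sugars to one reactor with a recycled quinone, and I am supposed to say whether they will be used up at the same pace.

Each tab came from a tube where the enzyme had only one sugar available. Such curves can match even when the longer chain would win in a shared vessel, though how often that happens is unknown. So I'll mix the two equally under reactor conditions and measure both sugars and both acids while conversion is still partial. After checking that each sugar-plus-acid total is steady, I'll use the converted fractions to calculate ln(1 − f_tetraose)/ln(1 − f_biose). I'll answer "the same pace" only if replicates keep that close to one across the sampling times.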